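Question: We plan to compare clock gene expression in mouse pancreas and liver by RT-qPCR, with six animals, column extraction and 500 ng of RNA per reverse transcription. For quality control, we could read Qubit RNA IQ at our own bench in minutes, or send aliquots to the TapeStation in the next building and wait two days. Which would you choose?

Best answer: Your quick option infers the condition of a molecule from a stand-in signal, while the slow one separates molecules by size. A stand-in can survive the damage it is supposed to report, so its performance on easy material says little about the hardest samples.

Here the stand-in is dye binding, and the hard sample is pancreas, which is full of RNase. If broken pancreatic RNA passed inspection, it would amplify late, and you might report lower expression than in liver. A reference gene may not compensate, since transcripts decay unequally.

IQ can look acceptable for RNA that has a low electrophoretic integrity number (RIN) and amplifies poorly. That happens with neonatal pig islets, whose RNA should be presumed degraded on culture days 0 and 1. The evidence is thin, and for mouse pancreas it is only a suspicion, but it justifies the wait.

Use the TapeStation before making cDNA, and require similar RIN in both organs, preferably 7 or more. Recollect anything below 5. If you want to switch to IQ later, first measure IQ, RIN and reference-gene Ct on the same pancreatic samples, from intact to severely degraded, and see whether IQ rejects the bad ones.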